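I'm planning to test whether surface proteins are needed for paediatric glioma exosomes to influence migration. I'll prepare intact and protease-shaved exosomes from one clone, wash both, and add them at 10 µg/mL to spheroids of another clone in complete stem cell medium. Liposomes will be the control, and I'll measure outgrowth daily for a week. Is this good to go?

You're comparing two versions of an input in a system that has its own working version. Wherever that happens, the resident supply can do the job, making the added material look dispensable. Enzymologists can be fooled this way by a truncated helicase that unwinds DNA with no ATP added. It probably brings bound nucleotide along from purification, since longer dialysis makes it need ATP again.

In your wells, the recipients will release unshaved exosomes all week, into a medium already rich in growth factors. Migration may be close to its limit, so that intact exosomes, shaved exosomes and liposomes all give the same outgrowth. You might decide that surface proteins are irrelevant when the assay couldn't have detected their loss. For your clones this is a suspicion, but one you can test in the first run.

Make it a rescue experiment. Reduce the recipients' secretion with GW4869, testing 10–20 µM for a dose they tolerate for seven days. Confirm that vesicles per cell decline, expecting only partial suppression. Run all three additions with continuous inhibitor and with matched DMSO, dosing at plating and every 48 hours. Interpret the shaved preparation's failure to restore migration only if the intact one succeeds.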